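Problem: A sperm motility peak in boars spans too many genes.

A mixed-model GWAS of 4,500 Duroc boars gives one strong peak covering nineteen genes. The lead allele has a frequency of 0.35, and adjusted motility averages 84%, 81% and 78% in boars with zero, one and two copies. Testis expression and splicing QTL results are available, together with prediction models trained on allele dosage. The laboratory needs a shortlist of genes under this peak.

The usual approach gives additive GWAS statistics to S-PrediXcan and colocalization, and its weakness is that it loses signal at recessive loci. When heterozygotes resemble one homozygote class, statistics from a recessive coding can serve both tools better, even with dosage prediction models. These heterozygous boars, however, fall halfway between the homozygotes. Each copy costs three percentage points, so the additive model fits, and recessive coding would discard information.

Proceed with the existing scan.

1. Align effect alleles between the GWAS and the prediction models.
2. Run S-PrediXcan on expression and splicing with the unthresholded additive statistics. Apply Bonferroni correction separately to genes and intron clusters.
3. Run coloc.abf on the same statistics, in a window sized to the breed's linkage disequilibrium. Shortlist significant genes with PP.H4 above 0.8.
4. Add the best colocalized variant to the GWAS as a dosage covariate, and confirm that the peak disappears.

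If several tightly linked genes pass, report them together, because these data may be unable to separate them.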